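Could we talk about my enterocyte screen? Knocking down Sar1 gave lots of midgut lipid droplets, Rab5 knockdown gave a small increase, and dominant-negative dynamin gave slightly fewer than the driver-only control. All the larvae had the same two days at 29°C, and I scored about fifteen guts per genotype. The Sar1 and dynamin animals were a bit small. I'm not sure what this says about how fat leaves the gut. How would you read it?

The Sar1 result suggests that fat export needs the secretory pathway, but I wouldn't rule out endocytosis, because two days is too late to score dynamin. Blocking it fills the midgut with droplets by about six hours, but they are largely gone by 24. Export seems to need endocytosis of lipid transfer particle, so it fails early. Uptake may fail later, though that explanation is untested. RNAi takes a day or more to act, so your two days aren't equivalent across genotypes. Rab5's small increase could reflect partial knockdown, and the small larvae may be feeding poorly.

Sar1 needs caution too. Fly guts load lipid onto lipophorin made by the fat body, so the droplets could reflect failed receptor delivery or ER stress.

I'd do the following next:

1. Score all three at 0, 3, 6, 9, 24 and 48 hours, staggering shifts to finish at the same larval stage, with matched controls. Stage and diet may move the dynamin peak, but an early one would support a role for endocytosis. Fifteen guts is fine, but compare the same region across three crosses.
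2. Check feeding with 30 minutes on blue food, and epithelial health with phalloidin and DAPI.
3. Include fat body lipophorin RNAi as a positive control, and confirm Sar1 and Rab5 with second hairpins.
4. Test export directly by feeding a fluorescent fatty acid, then chasing on plain food. Retention in the gut with less reaching the fat body indicates a block.

If you only have time for one experiment, look at dynamin after six hours.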